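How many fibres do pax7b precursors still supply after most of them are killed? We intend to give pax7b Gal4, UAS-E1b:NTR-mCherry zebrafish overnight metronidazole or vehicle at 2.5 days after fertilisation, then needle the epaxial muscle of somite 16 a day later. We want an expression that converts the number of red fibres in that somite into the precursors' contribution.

Count only new, lasting label, imaging that somite before wounding and at two hours, one day and two days. Any snapshot contains R = B + T + N red fibres: those already red, those transiently red, and those with new, lasting label. Wounding after ablation produces T, so R − B overestimates N. Because T's size and duration are unknown, and vehicle larvae lack it, you must identify it by tracking fibres. Assuming that tracking classifies them correctly, N = R − B − T. Report day-two N, with and without the exclusion, and list transient fibres separately.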